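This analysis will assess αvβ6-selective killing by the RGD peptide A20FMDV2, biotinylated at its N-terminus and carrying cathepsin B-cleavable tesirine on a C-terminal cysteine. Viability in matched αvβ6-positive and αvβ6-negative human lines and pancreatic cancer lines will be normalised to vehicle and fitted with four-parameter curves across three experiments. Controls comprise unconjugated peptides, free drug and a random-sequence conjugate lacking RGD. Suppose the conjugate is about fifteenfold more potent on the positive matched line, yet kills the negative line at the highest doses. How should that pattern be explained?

The pattern will be read as αvβ6-selective delivery, with receptor-independent killing appearing at high concentrations. Death of the negative line at the top doses is expected for this kind of conjugate and does not undermine the fifteenfold selectivity.

At low concentrations, binding to αvβ6 concentrates the conjugate on positive cells and carries it inside, where linker cleavage releases the DNA-crosslinking payload. Negative cells lack that route, but they still take up medium by pinocytosis, contain cathepsins and are susceptible to DNA damage. A little payload may also be released in the medium. Because the drug is so potent, these inefficient routes become lethal once enough conjugate is present. Targeting therefore shifts the curve to the left, and both curves can still fall to low viability.

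The planned controls will check this reading. Free drug should be about equally potent in the matched lines, indicating similar intrinsic sensitivity. The random-sequence conjugate should show little preference between them and kill at roughly the concentrations at which the targeted conjugate kills negative cells. Unconjugated peptides should have little effect on viability.

Selectivity will be reported as the ratio of negative-line to positive-line IC50, with a confidence interval calculated from the log ratios of the three experiments. The interval between the curves will define the selective concentration range in vitro and provide the reference for interpreting the pancreatic lines.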